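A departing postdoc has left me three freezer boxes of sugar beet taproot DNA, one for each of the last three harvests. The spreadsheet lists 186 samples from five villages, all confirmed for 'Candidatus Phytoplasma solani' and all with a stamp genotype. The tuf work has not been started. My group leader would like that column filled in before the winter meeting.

I should schedule this as two passes of PCR. If I rely on the standard nested primers alone, something approaching half the column could stay empty despite every root being infected. Adding a semi-nested system should bring it close to complete, so I am ordering both sets and two enzymes today.

The first pass is Tuf1f/Tuf1r into fTufAy/rTufAy. I can borrow the stamp setup initially: 25 µL reactions, primers at 0.4 µM each, 20 ng of DNA, and 1 µL of first-round product diluted 1:30 as the nested template. Success means a clear band of roughly 940 bp on a 1% agarose gel.

Everything else, including barely visible bands, joins the second pass without a retry or fresh extraction. I return to the freezer tube, run fusAF1/tufBR1, and reamplify with fusAF2/tufBR1. We have no saved program, so a known positive goes through an annealing gradient beforehand. It is tempting to use these primers for everything, but their track record is as a rescue, and in one region only. I would have to validate that shortcut on a subset.

Next come parallel digests with HpaII at 37°C and TaiI at 65°C. Tuf-d can be the majority type in beet, and HpaII by itself would have me entering it as tuf-b. I will score 8% polyacrylamide gels against two panels of tuf-a, tuf-b and tuf-d references, one for each amplicon length.

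The sequencing plate will hold every multilocus genotype, random picks from each village, and tuf-b samples needing a b1 or b2 call, especially those whose stamp groups with nettle-associated tuf-a strains. Before aligning, I will crop to the fTufAy/rTufAy stretch. STOL is the expected stamp partner of tuf-d, so other pairings need confirming.

An extra spreadsheet column will record which system worked, for reporting totals. Double failures keep their rows as partial genotypes, because deleting them could hide rare stamp variants.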